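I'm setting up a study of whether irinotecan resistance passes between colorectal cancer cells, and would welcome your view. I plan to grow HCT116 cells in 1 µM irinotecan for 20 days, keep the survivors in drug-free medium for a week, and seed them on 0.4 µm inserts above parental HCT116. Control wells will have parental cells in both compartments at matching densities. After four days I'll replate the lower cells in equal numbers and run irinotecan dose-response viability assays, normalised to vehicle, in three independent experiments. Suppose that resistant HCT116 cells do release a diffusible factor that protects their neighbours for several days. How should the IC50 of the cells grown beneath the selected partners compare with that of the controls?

Consider first what a cell destined for the insert goes through. It spends 20 days with replication-associated DNA damage, then a week recovering. At 1 µM, irinotecan is a moderate but sustained pressure on HCT116, so I would expect survivors with modest resistance, mixed with some arrested cells. Could they lose that state before or during co-culture? Some transient tolerance may fade, but abolishing the effect would require nearly all the secreting cells to revert. That is possible, though a weakened signal seems likelier after nearly three weeks of selection. Measuring the partners' own IC50 when you seed the inserts will confirm what you have. The recovery week, with medium changes, also makes meaningful drug carryover unlikely.

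A parental cell below then spends four days in shared medium, with the factor passing freely through the 0.4 µm pores. At replating it is washed, trypsinised and separated from its source. This would erase protection that lasted only minutes or hours, but you are supposing several days. After overnight attachment, it should still be protected when irinotecan arrives and through much of a 48 to 72 hour exposure. Some decay late in the assay would shrink the shift without reversing it.

That cell might also divide at a different rate if its partners consume less medium or release growth inhibitors, and slower cycling reduces irinotecan killing. Matched densities and equal replating into fresh medium should keep nutritional differences small, and growth in your vehicle wells will show any lasting slowdown.

I expect the cells grown beneath the selected partners to have a higher IC50 than the controls, with the dose-response curve shifted to the right, probably modestly. Add the drug within about a day of replating and compare IC50 ratios within each experiment. That result would support transferable protection, without implying that the recipients have become permanently resistant.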